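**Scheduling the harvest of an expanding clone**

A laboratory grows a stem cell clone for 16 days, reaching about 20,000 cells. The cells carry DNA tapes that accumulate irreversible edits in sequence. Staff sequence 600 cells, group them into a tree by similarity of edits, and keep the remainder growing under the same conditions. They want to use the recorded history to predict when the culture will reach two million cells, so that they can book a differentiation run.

The tree came from clustering, so some cells are probably misplaced. Freezing it and re-estimating its dates with an editing model can inflate growth twofold or more, perhaps because false groupings force divisions toward the start. The predicted wait would then be halved.

Instead, estimate branching order and dates jointly, for example in SciPhy, allowing tape-specific rates and unequal insertion probabilities, with a 16-day origin. Where computing is scarce, take a UPGMA tree from order-aware distances, stretch all branches by 16/root height, and fit a birth-death-sampling model without altering those times. This shortcut understates uncertainty and may fail if tapes fill early or editing rates drift.

Leave the sampling fraction free, and compare a run fixed at 0.03, because the counted value can also distort growth.

With r equal to birth minus death, the wait is ln(2,000,000/current cells)/r, assuming growth stays exponential. Convert both ends of the interval for r into dates. These approaches have had little comparative testing, so before booking, confirm that exp(16r) is near 20,000 and ln(2)/r is a credible doubling time.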